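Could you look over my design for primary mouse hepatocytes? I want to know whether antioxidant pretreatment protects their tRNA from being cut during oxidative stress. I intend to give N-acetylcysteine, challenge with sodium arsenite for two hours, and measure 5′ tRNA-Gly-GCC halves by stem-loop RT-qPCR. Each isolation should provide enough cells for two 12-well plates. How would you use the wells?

Spend the first isolation choosing the challenge, because arsenite could make a working antioxidant look useless. In human U2OS cells, N-acetylcysteine (NAC) leaves arsenite-induced halves undiminished but eliminates those induced by menadione. Peroxide by itself produces hardly any. Findings vary among labs, and hepatocytes need their own test.

1. Treat for two hours with vehicle, 100 µM menadione, 500 µM arsenite or 1 mM hydrogen peroxide, each with and without 5 mM NAC. These U2OS doses are only a first guess for liver cells.
2. Include menadione plus a non-thiol antioxidant, since NAC might simply react with the drug. Avoid ascorbate, which makes peroxide with menadione.
3. Measure viability, and confirm by northern blot that your qPCR signal represents halves.

Describe the protection as prevention of oxidation only if the non-thiol compound works too. If cells die or respond differently, adjust dose and duration and let your blot determine the stressor. If they stay viable and reproduce the pattern, use menadione for the remaining isolations.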